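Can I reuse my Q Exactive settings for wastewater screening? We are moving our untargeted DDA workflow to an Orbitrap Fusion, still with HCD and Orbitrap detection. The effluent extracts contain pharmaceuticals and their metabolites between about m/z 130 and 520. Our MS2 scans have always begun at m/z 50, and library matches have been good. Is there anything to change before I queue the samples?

Raise the first mass to about m/z 85. On a Fusion, sensitivity drops for fragments above roughly five times the first mass, meaning about 250 with your setting and 425 with mine. At 50, small drugs could match beautifully while larger ones lose their heavy fragments. Keep an extra scan from 50 for precursors under 250 if you need their smallest ions.

Not every lab sees this, so inject a heavy drug standard at both starts with identical collision energy and ion filling. If its large fragments gain absolute intensity at 85, your instrument is affected.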